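Equal growth seems to mean equally good enzymes when each is tested in the same yeast deletion strain. But an old host can have a growth ceiling of its own, possibly from rearranged chromosomes, that hides large differences.

I've also been reading about fly mutants that appear long-lived because the control stock dies young, probably from a quiet Nora virus infection. The mechanisms differ, but both errors begin with assuming that a familiar stock is healthy.

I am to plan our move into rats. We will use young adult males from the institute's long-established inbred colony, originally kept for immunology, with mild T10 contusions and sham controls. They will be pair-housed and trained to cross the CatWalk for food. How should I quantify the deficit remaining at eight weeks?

This colony was never chosen for its walking. If its coordination is poor, that could compress the injury effect as the yeast host compresses enzyme differences, and my shams would be as undemanding a benchmark as the sick flies. I would underestimate the damage.

For these rats that is only a possibility, but it has a precedent in mice. Uninjured A/J animals have abnormal print position and a regularity index around 50%, probably concealing mild contusion. Their deficit emerges chiefly in girdle support, meaning time on just the front or just the rear paws, and secondarily in four-paw support.

So I'll select outcomes within our own strain. I'll pilot sham and injured rats to eight weeks, recording all four measures over at least three uninterrupted crossings, together with speed and open-field scores. I'll demote anything on which shams resemble injured rats, and fix the primary outcome from those that still separate the groups after speed adjustment.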